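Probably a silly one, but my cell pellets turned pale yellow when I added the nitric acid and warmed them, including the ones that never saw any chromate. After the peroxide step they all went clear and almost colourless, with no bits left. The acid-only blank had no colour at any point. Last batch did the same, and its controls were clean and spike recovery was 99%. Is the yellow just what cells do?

Yes, that's just what cells do. Warm nitric acid nitrates the aromatic amino acids in proteins, mainly tyrosine and tryptophan, giving yellow products. It's called the xanthoproteic reaction, and it's also why nitric acid stains skin yellow. It needs no chromate, and your blank stayed colourless because it contained no protein.

The colour fades as peroxide and heat break those products down. Clear digests with no bits, together with last batch's clean controls and 99% recovery, are what you want, so dilute and run these as usual.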